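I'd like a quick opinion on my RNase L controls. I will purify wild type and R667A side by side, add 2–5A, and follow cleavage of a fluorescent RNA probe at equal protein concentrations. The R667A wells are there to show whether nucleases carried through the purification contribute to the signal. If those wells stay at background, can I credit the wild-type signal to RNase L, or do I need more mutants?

Go ahead with R667A as your only mutant. Differently disabled variants matter when a failed rescue in cells is used to argue that a phenotype requires catalysis. In prostate cancer migration, for example, R667A fails while one apparently inactive mutant, Y312A, rescues. Your assay measures cleavage itself with purified protein, so R667A only has to lack nuclease activity and go through the same preparation. If it stays at background while wild type cuts in response to 2–5A, attribute the signal to RNase L.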